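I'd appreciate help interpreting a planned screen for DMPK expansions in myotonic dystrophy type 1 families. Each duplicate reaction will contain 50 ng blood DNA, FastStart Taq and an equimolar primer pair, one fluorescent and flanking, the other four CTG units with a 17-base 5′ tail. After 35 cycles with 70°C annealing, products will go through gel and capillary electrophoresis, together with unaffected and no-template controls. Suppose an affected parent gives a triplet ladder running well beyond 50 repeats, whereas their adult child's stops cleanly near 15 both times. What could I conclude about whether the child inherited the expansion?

In triplet-primed PCR, the repeat primer anneals at many positions along the tract, so the ladder ends at the longest normal allele or continues into an expansion. The question is whether an expansion could be visible in the parent yet silent in the child.

One concern is the absence of a third, tail-specific primer. Twelve matching bases prime poorly at 70°C, and repeated internal priming favours short products, so the ladder could fade early. However, once the tail has been copied, the whole 29-base primer can anneal and sustain amplification. To mislead here, the signal would have to vanish by about 15 repeats, whereas the same chemistry carries the parent's ladder beyond 50. Inefficiency should also give a gradual fade rather than a reproducible, clean stop.

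The parent is not a perfect control, because the child's expansion could be much longer. That would matter in ordinary flanking PCR, but these products only need to span the repeats nearest the fluorescent primer. Even a very large allele should therefore add peaks beyond the normal range.

The alleles could also differ in sequence. Interruptions such as CCG occur in a few percent of DM1 expansions and can block repeat priming. Yet the parent's expansion is readable from this end, so a false negative would require a substantial change during transmission that erased essentially all the longer peaks. This is possible but unlikely.

With clean controls, the child very probably did not inherit the expansion, and their longer allele has about 15 repeats. The ladder alone does not reliably size the shorter allele. For a clinical report, flanking PCR showing two distinct normal alleles would confirm the result. If only one size appears, triplet priming from the opposite end or Southern blotting would distinguish homozygosity from a hidden expansion.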